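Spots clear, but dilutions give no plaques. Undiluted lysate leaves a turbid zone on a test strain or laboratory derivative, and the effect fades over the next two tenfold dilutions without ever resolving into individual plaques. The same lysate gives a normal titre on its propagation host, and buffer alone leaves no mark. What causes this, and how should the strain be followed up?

Most likely the phage binds and kills this strain at high doses but cannot multiply well enough to form plaques, through abortive infection, another intracellular block or lysis from without. Alternatively, the lysate may carry a bacteriocin or lytic enzyme. On a capsulated strain, depolymerase alone can also produce a turbid spot without killing.

First, plate 100 µl of neat and diluted lysate in full overlays. Rare plaques suggest restriction escape or host-range mutants. Pick them and retitre on both strains: adaptation that disappears after passage through the original host points to restriction and modification. Include 0.3% top agar and a lower temperature to reveal tiny plaques.

Alongside, spot a filtered, sonicated culture of uninfected propagation host, and phage that has been pelleted and washed. Activity in the mock lysate indicates a host product, while activity that follows the washed phage implicates particles.

Then measure adsorption over 15 minutes at about 0.01 phage per cell, wash, and follow the titre for two to three hours, with the propagation host as a control. Poor adsorption suggests a missing or masked receptor, whereas adsorption without a rise suggests blocked entry or replication. Viable counts after adding ten phage per cell will separate killing from capsule stripping. For a derivative, compare its genome with the parent's and complement the change.

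Unless you see plaques or amplification, record the strain as inhibited at high titre without productive infection.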